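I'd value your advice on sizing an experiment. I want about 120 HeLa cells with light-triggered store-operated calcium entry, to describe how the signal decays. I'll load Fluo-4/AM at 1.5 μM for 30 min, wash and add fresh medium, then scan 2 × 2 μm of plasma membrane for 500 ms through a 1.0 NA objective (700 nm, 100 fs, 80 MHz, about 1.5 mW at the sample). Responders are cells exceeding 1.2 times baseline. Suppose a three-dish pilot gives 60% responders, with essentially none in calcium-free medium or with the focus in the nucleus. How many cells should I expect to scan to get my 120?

The yield depends on whether your responders are the cells you want. Fluo-4 reports cytosolic calcium whatever its route in, so consider what you would see if no channel opened and the laser simply made a small hole. That response would also vanish in calcium-free medium and with the focus in the nucleus. Your controls therefore point to entry at the surface without identifying the route.

The dose makes holes unlikely, though. At 1.5 mW and 80 MHz, each pulse carries about 19 pJ, giving a peak intensity of roughly 10¹¹ W/cm². Deliberate poration with this kind of laser generally uses tens of milliwatts, often held on one spot, whereas you are scanning a patch at about a tenth of that power or less. Because the damage depends steeply on intensity, that is a substantial margin, and poration is unlikely to account for much of a 60% response. Heating at this wavelength and power should be far below a degree.

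The other question is what to call the entry. Light could open Orai channels without emptying the stores, and the lack of a calcium-free response suggests little store release. One dish with an Orai inhibitor would test the channel assignment, with propidium iodide as a convenient check on membrane integrity. Strictly calling it store-operated would also need evidence of store or STIM dependence, but that affects the description more than the count.

Expect to scan about 200 cells, since 120 divided by 0.6 is 200. I would allow for 220 to 240, which covers a true response rate as low as 50%, and record long enough for each responder to return towards baseline so that its decay is usable.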